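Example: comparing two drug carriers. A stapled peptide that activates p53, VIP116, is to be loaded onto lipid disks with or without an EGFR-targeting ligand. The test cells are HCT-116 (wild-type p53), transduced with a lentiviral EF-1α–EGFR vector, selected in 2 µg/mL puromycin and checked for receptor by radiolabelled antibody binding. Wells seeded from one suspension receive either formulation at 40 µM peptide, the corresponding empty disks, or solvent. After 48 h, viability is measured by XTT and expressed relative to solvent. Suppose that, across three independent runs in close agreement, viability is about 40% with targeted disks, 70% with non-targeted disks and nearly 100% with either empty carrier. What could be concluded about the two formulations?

Let's start with what differs between the wells. The cells come from one suspension, the peptide dose is matched, and each formulation has its own empty carrier. We have a 60% loss of signal with the ligand and a 30% loss without it, so what else could open that gap?

We might worry that transduction, puromycin selection or extra EGFR has changed the cells' sensitivity to p53 activation. That could happen, but both formulations meet the same altered cells. A shift in sensitivity could widen or narrow the gap, but it cannot create one between two treatments that deliver the peptide equally. It limits how far we can carry these percentages to parental HCT-116 or other cells, while leaving this comparison intact.

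Next we ask whether the ligand acts on its own, since engaging EGFR can alter growth and metabolism, and XTT responds to both. To explain the result, it would have to cut the signal by roughly 40%, taking 70 down to 40. Empty targeted disks read nearly 100%, so we can dismiss that, along with carrier toxicity. The ligand could conceivably sensitise cells only when peptide is present, but that requires a substantial interaction with no visible effect alone. Greater uptake through an abundant, internalising receptor is the simpler explanation.

We can therefore conclude that both formulations deliver active peptide, and that the targeted one reduces viability more in these EGFR-overexpressing cells at 40 µM and 48 h, most likely through better delivery. The doubled loss of signal does not mean doubled uptake or potency, and XTT does not separate arrest from death. If we wanted to establish the receptor's role directly, we would block EGFR and look for the gap to close, but the ranking of the formulations stands as it is.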